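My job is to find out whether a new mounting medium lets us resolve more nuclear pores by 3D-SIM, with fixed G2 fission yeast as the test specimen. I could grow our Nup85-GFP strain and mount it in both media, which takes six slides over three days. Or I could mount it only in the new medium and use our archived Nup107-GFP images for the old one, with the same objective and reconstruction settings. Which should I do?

The shorter route borrows its reference from another label. That assumes a count belongs to the object alone, whatever is used to mark it. If the label contributes too, its contribution is inseparable from the change I'm testing.

Here the medium would get the credit or blame for any difference between Nup85 and Nup107. It's tempting to dismiss that, since they sit in one subcomplex, and I could check that they're equally bright. But fission yeast pore counts differ reproducibly between markers, and neither kind of matching ensures agreement. The cause is unresolved, so I can't reason out the sign. I might switch the lab to a medium that does nothing, or reject a good one. Counts also vary between replicates, which old images can't control for.

So I'll make the six slides. Each day I'll fix one independent Nup85-GFP culture, divide it between the media, and image both with the same detection settings. I'll calculate spots per unit of hull area, divide by that day's old-medium mean, and judge the medium on the three ratios. If Nup85-GFP is to become our standard specimen, it will need a baseline of its own, measured over independent replicates with the Nup107-GFP strain beside it.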